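A quick reader would call the round holes in a bone graft fat cells, and conclude that the implanted cells had made fat. Yet such holes can be negative for fat markers, and are probably remnants of the gel used for implantation.

Pore-sizing software makes a related mistake in gels. It treats isolated droplets of matrix inside a pore as walls, so the pore measures too small. Both errors come from assigning an identity to a shape without establishing what it is.

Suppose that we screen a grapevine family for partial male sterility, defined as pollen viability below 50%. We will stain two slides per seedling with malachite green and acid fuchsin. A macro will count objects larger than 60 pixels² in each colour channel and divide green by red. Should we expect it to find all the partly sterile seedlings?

Here too, anything of acceptable size and shape receives the target's name, so the target is liable to be overcounted.

| Case | Target | Mimic | Error |
|---|---|---|---|
| Graft | Fat cell | Probable gel pocket | Too much fat |
| Gel | Pore wall | Trapped droplet | Pores too small |
| Pollen | Viable grain | Small stained blob | Viability too high |

The blobs, probably extruded cytoplasm, occur in some genotypes and register only in green. With one counted blob per four viable grains, a true 44% reads as 55%. That seedling would be classed as fertile, quite possibly on both slides.

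The graft needs extra stains, but pollen can usually be sorted out with separate size limits. Measure hand-classified objects across the family. Keep the red minimum below the smallest aborted grains, and raise the green minimum to just below the viable grains of the smallest-grained seedling. Recount, inspect the objects removed, and confirm by hand any seedling that crosses the 50% line.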